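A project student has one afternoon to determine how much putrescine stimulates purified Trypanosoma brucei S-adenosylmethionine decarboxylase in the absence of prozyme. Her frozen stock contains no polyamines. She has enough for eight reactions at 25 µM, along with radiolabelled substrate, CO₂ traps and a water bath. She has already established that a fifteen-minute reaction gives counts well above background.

Question 1. How should she schedule the additions?

She should give half the enzyme 4 mM putrescine and half buffer, warm both at 37°C for roughly two hours, and then supply substrate.

Question 2. Why not simply add thawed enzyme last?

Plentiful activator does not guarantee prompt activation. This enzyme apparently needs far longer than fifteen minutes, so she would probably understate its response.

Question 3. Could the wait distort her control?

Basal activity is reportedly unaffected, but evidence is sparse. She should compare fresh and warmed controls, because any loss would enlarge her ratio artificially.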